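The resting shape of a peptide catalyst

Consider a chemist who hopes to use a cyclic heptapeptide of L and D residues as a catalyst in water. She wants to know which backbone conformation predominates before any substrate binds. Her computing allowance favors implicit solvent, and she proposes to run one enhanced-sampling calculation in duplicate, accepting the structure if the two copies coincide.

Duplicates measure reproducibility. With rings of this size in implicit solvent, they resemble each other more than runs of different protocols do, and both can settle on the same non-native fold. A sounder prediction combines protocols, whose wrong folds tend to differ and so become diluted.

Four simulations supply the data. Two use replica exchange, with Amber96 and Amber14SB respectively, in OBC solvent (eight replicas, 300–455.5 K, 1 μs each, exchanges every 1 ps). Two use simulated tempering, with Amber96/OBC and Amber14SB/GBN2 (10 μs each, eight temperatures, 300–500 K, exchanges every 6 ps).

After removing the first 10% of each, merge equally sized sets of 300 K frames. Superimpose them, project onto the backbone principal components that cover 80% of the variance, and apply HDBSCAN.

The leading cluster is near-native for most such peptides. Its accuracy is comparable to that of the best individual protocol, which need not be identified, and the total cost is below that of one explicit-solvent run. The chemist should adopt the largest cluster's centroid as her resting-state model.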